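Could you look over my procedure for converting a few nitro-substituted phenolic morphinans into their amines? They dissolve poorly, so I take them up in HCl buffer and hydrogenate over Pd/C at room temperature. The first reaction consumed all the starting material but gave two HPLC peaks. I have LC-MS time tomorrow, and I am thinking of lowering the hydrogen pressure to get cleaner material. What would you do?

Check for chlorination before changing the pressure, which would leave the chlorine source in place. HCl can supply chlorine even during hydrogenation, probably to the phenol ring. The evidence is narrow, so test each crude.

In positive mode, look at the amine's [M+H]⁺ plus 33.96. A coeluting partner two units higher, about one-third as intense, indicates one chlorine. Over-reduction instead adds just 2 Da to the amine.

Remove any chlorinated product before further chemistry, and run the remaining compounds as free bases with acetic acid replacing HCl.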